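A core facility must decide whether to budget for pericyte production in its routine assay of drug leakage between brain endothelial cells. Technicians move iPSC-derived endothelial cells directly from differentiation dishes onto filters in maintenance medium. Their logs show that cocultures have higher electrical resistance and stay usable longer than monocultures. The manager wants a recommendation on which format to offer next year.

**1. Why can't the logs justify the expense?**

The cells were plated without ROCK inhibitor, which helps fresh cells attach and spread just as it helps thawed ones. Its absence can cut resistance about twofold and shorten barrier life. The facility might be buying pericytes to repair avoidable damage.

**2. What should the technicians run first?**

They should seed one pool with and without 10 µM Y-27632, then switch both chambers to inhibitor-free endothelial medium after 24 hours. Next, they should place half of each group above pericytes, supplied at a fifth of the endothelial number. Each condition needs two filters from each of at least three differentiations, read daily for a week as (resistance − blank) × area.

**3. How does the outcome settle the budget?**

If inhibitor-treated monocultures match cocultures in peak and duration, the simpler format should serve for paracellular leakage. If pericytes add a useful margin above that stable control, they may merit funding. Support across cell lines is limited, so the facility's own comparison should decide.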